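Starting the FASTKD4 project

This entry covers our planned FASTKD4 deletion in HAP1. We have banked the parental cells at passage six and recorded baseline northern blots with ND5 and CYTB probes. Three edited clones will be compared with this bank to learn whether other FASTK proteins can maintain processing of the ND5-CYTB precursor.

Confirm expression of all six FASTK members in our bank before ordering guides. Some HAP1 stocks lack FASTKD2, though findings vary between labs. Our knockout could therefore lack two members, which neither extra clones nor rescue would show.

1. Run RT-PCR and immunoblots beside expressing cells, using 143B for FASTKD2, so that assay failure is recognizable. Blot lysate and enriched mitochondria with a mitochondrial loading control.
2. Change lines if FASTKD4 itself is absent, because there would be nothing to remove.
3. Record any missing paralog and exclude it from compensation claims. To test its contribution, restore it in parent and knockout. A milder knockout defect supports compensation.
4. Reprobe clones for the family, MRPP1 and ELAC2, because editing can lower or raise other proteins. Verify that rescue reverses any shifts.
5. Score precursor and mature RNA for each transcript in single and double knockouts, because relatives can cooperate or counteract each other.
6. Assay translation, because ND5 synthesis can persist with very little mature mRNA.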